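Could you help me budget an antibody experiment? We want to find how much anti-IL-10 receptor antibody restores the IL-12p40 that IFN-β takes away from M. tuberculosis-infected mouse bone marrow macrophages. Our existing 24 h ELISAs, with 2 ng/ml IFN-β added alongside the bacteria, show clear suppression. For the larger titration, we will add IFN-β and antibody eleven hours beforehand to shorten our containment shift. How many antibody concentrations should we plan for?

Move the IFN-β back to the moment of infection before choosing any concentrations. After an eleven-hour lead, there may be no loss to restore. Pretreatment for 8–12 h tends to lift IL-12p40, and to a lesser degree TNF-α, above infection alone, even while IL-10 climbs. Your existing data support only the schedule that produced them.

Start with a small pilot comparing 0 h and 11 h leads, infected and harvested together with identical medium handling. The enhancement has had little replication, so see whether your cells show it.

Then titrate about six antibody concentrations using simultaneous IFN-β, keeping antibody timing fixed and including an isotype control. At every concentration, run infected wells with and without IFN-β and calculate:

Fraction suppressed = 1 − (p40 with IFN-β ÷ p40 without IFN-β).

Those paired wells matter because IL-10 blockade raises p40 by itself, which could pass for rescue. Choose the lowest concentration at which suppression stops shrinking. Expect it to ease from roughly two thirds toward a quarter, since part of the effect does not need IL-10.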